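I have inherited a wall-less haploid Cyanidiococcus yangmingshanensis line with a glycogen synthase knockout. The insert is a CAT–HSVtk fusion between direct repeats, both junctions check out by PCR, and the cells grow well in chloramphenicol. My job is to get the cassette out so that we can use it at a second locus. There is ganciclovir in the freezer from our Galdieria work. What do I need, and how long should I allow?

I need to order a different drug. Ganciclovir works in Galdieria but only slightly inhibits CAT–HSVtk Cyanidiococcus, so cells keeping the cassette would swamp the few that lose it by recombination. I want 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk turns into the thymidylate synthase inhibitor 5-FdUMP.

I will move the line into acidic MA liquid medium with 10 µg/mL 5-FdU and no chloramphenicol. Both my line and wild type get treated and untreated flasks. Since that dose rests on one haploid background, I will also try 5 and 20 µg/mL.

On day 7, I am looking for a dose that has killed most of my line and spared wild type. I must label those dead-looking flasks so nobody clears them away, because the recombinants should grow out at about day 21.

Then I will isolate clones and run PCR with flanking and cassette-specific primers. I will also check that chloramphenicol sensitivity is back, since an HSVtk mutant could survive with the cassette still inside. I should allow three weeks, plus time for cloning.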